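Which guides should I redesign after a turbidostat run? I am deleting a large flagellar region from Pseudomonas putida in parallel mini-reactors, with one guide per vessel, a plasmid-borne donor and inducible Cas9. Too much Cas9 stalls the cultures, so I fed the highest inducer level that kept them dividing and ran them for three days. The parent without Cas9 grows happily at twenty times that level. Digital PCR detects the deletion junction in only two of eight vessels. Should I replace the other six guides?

Retest them first with a short, strong induction. Your reactors tied the dose to what cells can bear while dividing indefinitely. For editing, they only have to survive the exposure and grow afterward, and they can often withstand several times the arresting dose for one generation. Weaker guides may need that extra Cas9.

Grow each strain with selection and no inducer, then wash a sample into fresh medium in a flask. Add about five times the concentration that stalls growth, staying below what the parent tolerates. Drop selection for any marker that repair removes. After one normal doubling time, wash the cells and plate without inducer.

Score recovered colonies, since digital PCR on the induced culture can also count DNA from dead cells. Confirm deletions with primers outside the homology arms and by sequencing. You need about 300 colonies for a 95% chance of catching a 1% event.

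The evidence for pulsing is thin, so compare a few doses with uninduced cells and your reactor dose. Keep whichever gives the best deletion frequency with enough survivors, and redesign the guides that still fail.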